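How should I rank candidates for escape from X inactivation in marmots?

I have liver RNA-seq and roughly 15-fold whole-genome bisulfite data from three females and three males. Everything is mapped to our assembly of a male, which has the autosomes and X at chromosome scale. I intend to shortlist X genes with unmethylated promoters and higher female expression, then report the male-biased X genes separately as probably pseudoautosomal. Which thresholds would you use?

Establish which genes are really on the X before setting thresholds. Your reference animal had a Y, and megabases of it could be sitting in the X or an autosome. Those genes would land in your pseudoautosomal list although females do not carry them.

Your bisulfite reads can test this. Go back to coverage before filtering, because requiring reads in both sexes deletes the evidence. Scale each marmot to its autosomal depth, then plot female/male depth along every chromosome, with windows wide enough to give steady autosomal values.

X-specific regions should sit near 2, and pseudoautosomal or autosomal regions near 1. Treat stretches under about 0.3 as possible Y. Check that all three males have coverage, all three females have little, and any expression is confined to males. Then confirm by male-specific PCR. Genuine Y sometimes exceeds 0.3, so hold back borderline stretches too, and see where Sry scores if you can find it by homology.

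Drop the misplaced genes, then rank escape candidates within regions measured as X-specific.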